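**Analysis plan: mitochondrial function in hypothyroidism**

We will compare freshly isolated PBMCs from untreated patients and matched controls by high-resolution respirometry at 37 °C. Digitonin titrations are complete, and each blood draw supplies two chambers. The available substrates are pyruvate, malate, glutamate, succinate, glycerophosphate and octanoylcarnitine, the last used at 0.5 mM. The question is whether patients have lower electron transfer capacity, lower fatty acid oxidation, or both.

Uncoupled flux in permeabilized PBMCs can fall when octanoylcarnitine joins NADH-linked substrates and succinate. A rate recorded after all fuels have been added may therefore underestimate capacity, and our endpoints will come from separate chambers.

**Capacity (E).** Chamber A will never receive octanoylcarnitine. With pyruvate, malate, glutamate and succinate present, we will record ADP-stimulated flux (P), then titrate uncoupler to obtain E. Both will be corrected for antimycin-resistant consumption.

**Fatty acid oxidation.** Chamber B will receive ADP, 0.1 mM malate, octanoylcarnitine and cytochrome c, in that order. We will subtract the low-malate flux from the flux following cytochrome c.

**Quality checks.** Both chambers will then be brought to an uncoupled state with succinate, glycerophosphate and rotenone. A mismatch may signal too little uncoupler, while a match cannot rule out NADH pathway inhibition, since rotenone blocks that route. Runs with E clearly below P will be reviewed for inhibition, drift and dosing errors.

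**Uncertainty.** Only representative traces document the fall, so preliminary runs will compare octanoylcarnitine with vehicle at the uncoupled plateau.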